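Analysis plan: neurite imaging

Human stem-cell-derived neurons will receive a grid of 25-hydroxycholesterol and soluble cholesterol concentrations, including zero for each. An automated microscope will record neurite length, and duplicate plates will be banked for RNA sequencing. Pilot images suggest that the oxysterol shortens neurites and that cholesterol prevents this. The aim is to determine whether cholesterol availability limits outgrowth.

Both sterols share the rescue wells, where cholesterol may undo SREBP-2 repression without the images revealing it. Whether neurons respond this way is uncertain. We will therefore sequence the duplicates and divide normalised LDLR, HMGCS1, FDFT1 and DHCR7 counts by same-batch vehicle values at every dose pair. Outgrowth that recovers under continued repression will be classed as probable bypass. Where expression also recovers, we will report counteraction only, since cholesterol supply, renewed synthesis and oxysterol neutralisation would all fit, and intermediates could still matter.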